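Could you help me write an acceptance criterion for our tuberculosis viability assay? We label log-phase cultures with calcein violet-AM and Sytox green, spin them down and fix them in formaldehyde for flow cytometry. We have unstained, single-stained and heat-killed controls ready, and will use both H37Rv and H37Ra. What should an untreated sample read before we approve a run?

Plan on roughly 90–95% calcein-only, with no more than about 5% Sytox-only. Make no allowance for poor dye entry or leakage in fixative. These cells load well and keep their staining pattern when fixed afterwards, so a lenient target of 60–70% would pass badly gated runs and ageing cultures.

Use the unstained tube to set the calcein cutoff, leaving over 95% of it double-negative. Then open an untreated sample containing both dyes and stretch the live polygon along the Sytox axis until it holds the entire live population. Ordinary quadrants can mistake its faint green background for damage. Outline the dead region on dual-stained, heat-killed cells and score the remaining upper area as double-positive. Use your single stains to assess spillover, and test recovery with 0, 25, 50, 75 and 100% killed cells.

When a run falls short, inspect the gates and the inoculation date first. My target comes from H37Rv in a single laboratory. For H37Ra it is only a starting expectation, so confirm it on several fresh cultures.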